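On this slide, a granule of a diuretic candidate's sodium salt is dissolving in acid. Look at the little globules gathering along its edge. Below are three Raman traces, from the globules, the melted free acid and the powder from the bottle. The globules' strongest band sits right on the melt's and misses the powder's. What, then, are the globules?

We can't tell yet. That band argues only against the crystal form in the bottle. Another polymorph might share the melt's position, and it can take over a globule without spoiling its roundness. So test for order directly. Examine wet globules, granule edge and sediment separately, early and late. Use second harmonic generation for noncentrosymmetric crystals, rotating the polarization and excluding leftover salt by Raman. Otherwise, use polarized microscopy or diffraction. Reserve the word amorphous for material that shows no order and matches the melt across its entire spectrum.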